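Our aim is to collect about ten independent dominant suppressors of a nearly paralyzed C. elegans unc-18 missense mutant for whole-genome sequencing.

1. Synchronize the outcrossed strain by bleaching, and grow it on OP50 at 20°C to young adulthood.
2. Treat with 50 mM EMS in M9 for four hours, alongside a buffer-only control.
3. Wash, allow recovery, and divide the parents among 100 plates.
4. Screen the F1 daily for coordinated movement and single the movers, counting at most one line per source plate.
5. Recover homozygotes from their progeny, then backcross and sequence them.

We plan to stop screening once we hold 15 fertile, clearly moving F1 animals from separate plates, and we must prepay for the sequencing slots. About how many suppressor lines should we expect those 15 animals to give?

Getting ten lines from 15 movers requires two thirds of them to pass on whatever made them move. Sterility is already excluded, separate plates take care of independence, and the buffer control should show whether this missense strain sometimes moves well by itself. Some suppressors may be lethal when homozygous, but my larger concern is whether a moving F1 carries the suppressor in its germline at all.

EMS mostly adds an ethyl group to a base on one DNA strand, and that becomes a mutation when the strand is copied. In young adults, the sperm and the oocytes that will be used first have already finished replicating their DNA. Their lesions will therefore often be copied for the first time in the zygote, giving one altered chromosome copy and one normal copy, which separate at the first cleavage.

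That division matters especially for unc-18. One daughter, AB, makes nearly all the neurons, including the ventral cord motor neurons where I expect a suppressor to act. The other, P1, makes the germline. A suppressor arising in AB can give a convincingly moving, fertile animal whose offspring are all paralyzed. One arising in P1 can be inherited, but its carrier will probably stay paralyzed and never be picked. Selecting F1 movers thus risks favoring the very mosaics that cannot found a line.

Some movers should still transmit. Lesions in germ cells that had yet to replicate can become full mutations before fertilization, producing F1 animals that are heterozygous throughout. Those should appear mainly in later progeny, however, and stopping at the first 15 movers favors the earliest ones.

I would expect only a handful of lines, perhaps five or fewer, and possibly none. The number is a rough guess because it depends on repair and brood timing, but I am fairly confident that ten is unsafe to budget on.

Picking more movers would mean drawing from the same poor pool, so can we make the mutations become fixed before fertilization instead? That requires treating the parents while their germ cells still have several rounds of replication ahead. In a young larva, the germline is small and dividing, and neither sperm nor oocytes have formed. A lesion made then has repeated chances to become a full mutation, so a moving F1 should usually carry it in both neurons and germline. Late L4 would probably help less, since many germ cells have already entered meiosis. Early treatment can produce siblings with the same mutation, but your rule of one line per plate already handles that.

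I would therefore give the EMS at about L2, timing that stage on a pilot plate because this strain may grow slowly. Count a mover only once it has produced moving F2, about three quarters of the brood for a dominant heterozygote, and prepay when ten independent lines have passed.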